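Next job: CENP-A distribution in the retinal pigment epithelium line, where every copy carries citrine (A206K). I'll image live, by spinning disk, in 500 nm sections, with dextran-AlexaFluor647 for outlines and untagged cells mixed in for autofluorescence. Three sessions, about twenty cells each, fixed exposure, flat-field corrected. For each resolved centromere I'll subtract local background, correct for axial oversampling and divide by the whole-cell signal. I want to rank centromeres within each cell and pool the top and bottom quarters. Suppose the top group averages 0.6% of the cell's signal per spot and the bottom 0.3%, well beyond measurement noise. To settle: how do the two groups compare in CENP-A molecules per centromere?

I need a citrine molecule to give the same signal in a bright centromere as in a dim one. Every CENP-A copy is tagged, so there is no unlabelled competitor, and both groups come from the same cells, so the whole-cell denominator largely cancels.

The tag itself could misbehave when packed into chromatin. However, its chromophore is shielded inside a protein barrel, A206K suppresses dimerization, and CENP-A nucleosomes are interspersed among many ordinary ones. Energy transfer between neighbouring citrines mainly changes polarization without reducing total emission. A uniform brightness difference between centromeric and diffuse protein would shift both percentages and preserve their ratio. To spoil the comparison, quenching would have to differ by tens of percent between centromeres, which I find unlikely. Citrine's sensitivity to pH and its maturation time also offer little difference between spots sharing one nucleus and containing long-lived protein.

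The dextran stays outside the cells or in endosomes, and its far-red dye contributes essentially nothing to the citrine channel. The excitation light does more, since it bleaches later sections, and spots also fall at different positions relative to the 500 nm planes. In a flat nucleus only a few micrometres deep, imaged with one modest exposure per plane and integrated axially, I would expect errors well short of twofold. The stated separation also exceeds measurement noise.

Finally, I consider what counts as a spot. Two overlapping centromeres, or a mixture of split and unsplit sisters in G2, could mimic a twofold difference. Restricting the measurement to resolved centromeres and treating sister pairs consistently should keep those cases from dominating whole quarters of the data.

I would conclude that the top group carries about twice as many CENP-A molecules per centromere as the bottom group, on average within a cell. Absolute copy numbers would need a separate calibration.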